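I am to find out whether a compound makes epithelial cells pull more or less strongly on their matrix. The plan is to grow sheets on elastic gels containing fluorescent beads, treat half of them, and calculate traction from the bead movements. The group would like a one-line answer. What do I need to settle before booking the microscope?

Traction values come from sheets caught at whatever coverage they have reached on imaging day. Even if I match my groups perfectly, I will have compared them in just one state.

That can decide the sign of the answer. In a ureteric bud line on 25 kPa gels, U0126-treated sheets pull less than controls at around 80% coverage and more at 100%. Control traction is nearly threefold lower in the closed sheets, while treated traction holds level. Whether my cells and compound do anything similar is an open question, so I should start by checking both states.

I'll seed one passage at two densities on a single gel batch, aiming for 80% and 100% on the same day, with vehicle and compound at each for equal times. I'll calculate root mean square traction under the cells, record cell density, and repeat independently. Plotting the four absolute values will show which group moves, whereas pooling could cancel opposite effects.

I'll book time for four conditions and give the group one answer per coverage.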